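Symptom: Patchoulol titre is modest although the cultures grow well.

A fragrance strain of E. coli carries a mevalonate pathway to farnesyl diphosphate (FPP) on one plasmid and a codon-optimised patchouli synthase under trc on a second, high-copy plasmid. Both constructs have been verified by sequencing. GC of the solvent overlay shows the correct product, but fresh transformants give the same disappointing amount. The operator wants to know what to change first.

The usual response is to enrich the medium or boost precursor supply, assuming that an optimised gene at high copy makes ample enzyme. Under trc it may not. Leftover FPP then inhibits mevalonate kinase, so pushing from upstream achieves little.

Remedy: Reclone the synthase alone under T7 on a ColE1-type plasmid. Transform a DE3 lysogen, which supplies the necessary T7 RNA polymerase. Hold the pathway at moderate expression, using lacUV5 on p15A. Put the trc construct into that same background, try several IPTG levels with each, and measure patchoulol at 24, 48 and 72 hours.

Interpretation: Higher titre with more soluble synthase and less intracellular FPP indicates that enzyme was in short supply. Persistently high FPP points to misfolding or slow catalysis. Low FPP without extra product points to precursor supply or expression burden.

Expected benefit: Some bacterial synthases yield about three times as much, but a plant enzyme like this one may gain only a fifth. Evidence is limited to a few enzymes, so let your control decide.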